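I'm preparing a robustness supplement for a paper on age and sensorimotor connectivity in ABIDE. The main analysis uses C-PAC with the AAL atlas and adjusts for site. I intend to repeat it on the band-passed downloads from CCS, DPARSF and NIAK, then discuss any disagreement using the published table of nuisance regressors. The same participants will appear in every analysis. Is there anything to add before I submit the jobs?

Yes. A robustness test is interpretable only when you know what it varies, and you are taking that knowledge from download options. Files prepared elsewhere can carry the name of an operation that they never underwent. The test then changes two things while its author discusses one.

That applies to your NIAK arm. Its "filtered" ABIDE series are the same as its unfiltered series, for no known reason, while your other three arms have been band-passed. Filtering has a modest effect on connectivity, but it is greatest in the sensorimotor network, where it can matter about as much as the choice among those three. I can't predict which way your age slope would move. If it did move, you might wrongly tell readers that it depends on nuisance regression.

Before submitting, get filtered and unfiltered series for the same participants and atlas from every pipeline. Subtract one variant from the other and record the largest absolute value per person, which is zero when the option had no effect. Use spectra, scaled by each site's repetition time, to see which series lose their power above 0.1 Hz. Don't judge by the bottom of the band, which detrending also suppresses.

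Then pass all four unfiltered sets through a single 0.01–0.1 Hz filter of your own. Show the connectivity gaps and age slopes before and after matching, and offer nuisance regression only as a candidate for the disagreement that survives.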